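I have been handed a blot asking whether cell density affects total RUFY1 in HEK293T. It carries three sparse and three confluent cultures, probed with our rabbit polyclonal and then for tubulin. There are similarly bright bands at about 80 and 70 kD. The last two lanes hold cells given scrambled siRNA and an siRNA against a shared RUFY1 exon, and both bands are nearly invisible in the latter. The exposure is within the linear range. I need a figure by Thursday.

My first decision is which bands count. The sizes fit Rabip4′ and Rabip4, but an unrelated protein can sit exactly where an isoform belongs. That happens with Santa Cruz sc-398740 in HeLa, where the 70 kD band persists after knockdown. On such a blot I would measure only the upper band and label it as the long isoform, since a constant extra signal drags fold changes toward one.

Here, the siRNA removes both bands, and that was shown with the very antibody and cell line I am measuring. Both are RUFY1, so I will add them as usual. Dropping the lower one would throw away roughly half the protein in these cells.

I will work through it in this order.

1. I will box each band in every lane, keeping box sizes consistent, and take background from clear membrane close by.
2. With bright bands on a dark field, I will calculate each signal as area × (band mean − background mean), including tubulin.
3. For each lane, I will compute (S₈₀ + S₇₀) / S_tubulin.
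4. I will average that ratio over the sparse cultures and divide every lane by this average, so that sparse cells have a mean of one.
5. I will put the same boxes on the two siRNA lanes. The targeted lane should give a small fraction of the scrambled value, in keeping with the picture. If it does not, I will look again at my box and background placement.
6. I will plot the individual cultures with their group means and label the axis as total RUFY1 relative to sparse cells.

The legend will identify the antibody and say that the two isoform bands were summed and that both respond to knockdown. The existing blot has everything I need for Thursday.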